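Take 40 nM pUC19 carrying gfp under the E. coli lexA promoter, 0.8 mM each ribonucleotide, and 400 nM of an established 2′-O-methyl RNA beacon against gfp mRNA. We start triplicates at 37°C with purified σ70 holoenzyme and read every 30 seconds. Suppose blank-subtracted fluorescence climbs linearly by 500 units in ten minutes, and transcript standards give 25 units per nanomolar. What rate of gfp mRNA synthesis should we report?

A molecular beacon is a hairpin that holds a fluorophore against a quencher until it pairs with its target. Each transcript carrying the target sequence opens one beacon, so as long as the beacon is in excess and binds promptly, fluorescence tracks the accumulated RNA and its slope gives the rate of synthesis. The 2′-O-methyl backbone suits this reaction because RNA polymerase can use ordinary DNA beacons as templates and generate signal unrelated to the intended transcript. The lexA promoter is recognized by σ70 holoenzyme without an activator. In cells it is repressed by LexA, but our purified system contains none, so we need no inducing treatment.

Before converting the slope, we should consider whether anything is running out. A rise of 500 units at 25 units per nanomolar corresponds to 20 nM transcript, which occupies only 5% of the 400 nM beacon. Even if each transcript were a few thousand nucleotides long, we would have consumed roughly 10 to 20 µM of each ribonucleotide out of 800 µM. Neither is close to limiting, in keeping with the straight trace. A short delay for the polymerase to reach the target and the beacon to bind would shift the line along the time axis without changing its steady slope.

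The fluorescence rises by 50 units per minute, and dividing by 25 units per nanomolar gives 2 nM per minute. With 40 nM plasmid, that is 0.05 transcripts per plasmid per minute, or one every 20 minutes averaged over all the templates present.

We therefore report a gfp mRNA synthesis rate of **2 nM per minute** (about 0.033 nM per second) at 37°C under these conditions, with the standard deviation of the three replicate slopes.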